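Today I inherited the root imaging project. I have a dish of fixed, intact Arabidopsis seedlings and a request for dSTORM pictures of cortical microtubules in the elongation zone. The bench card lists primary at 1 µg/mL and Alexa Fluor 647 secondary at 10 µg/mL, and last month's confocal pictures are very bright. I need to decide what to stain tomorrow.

That brightness could work against me. Beyond the wall I lose clean TIRF, so abundant dye means haze and overlapping flashes, possibly with no reconstructable filaments. I'll leave the primary alone and cut the secondary to 0.04 µg/mL, with companion samples at 0.02, 0.1 and 0.4. I want the sharpest localizations that still join into continuous lines. If sparse flashes give dotted filaments, I'll step back up and check fixation. Not every lab finds this dilution useful, so I'll also stain one root by the card and compare.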